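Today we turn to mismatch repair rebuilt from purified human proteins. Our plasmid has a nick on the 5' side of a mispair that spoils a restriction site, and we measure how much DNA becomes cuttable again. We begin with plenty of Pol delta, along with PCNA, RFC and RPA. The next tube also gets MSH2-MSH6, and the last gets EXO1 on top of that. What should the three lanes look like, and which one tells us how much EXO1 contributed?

You might predict a steady climb, but with yeast proteins, yield falls and then recovers. Pol delta alone restores the site by strand displacement, leaving a flap that slows one fragment. Msh2-Msh6, in slight molar excess over PCNA trimer, nearly abolishes that product. This takes its PCNA interaction and needs no mispair binding. Nuclease then brings back product of normal size. So judge EXO1 against your second lane, and do not subtract the first. For human proteins this pattern needs checking, so if the second lane drops, add PCNA and see whether product returns.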